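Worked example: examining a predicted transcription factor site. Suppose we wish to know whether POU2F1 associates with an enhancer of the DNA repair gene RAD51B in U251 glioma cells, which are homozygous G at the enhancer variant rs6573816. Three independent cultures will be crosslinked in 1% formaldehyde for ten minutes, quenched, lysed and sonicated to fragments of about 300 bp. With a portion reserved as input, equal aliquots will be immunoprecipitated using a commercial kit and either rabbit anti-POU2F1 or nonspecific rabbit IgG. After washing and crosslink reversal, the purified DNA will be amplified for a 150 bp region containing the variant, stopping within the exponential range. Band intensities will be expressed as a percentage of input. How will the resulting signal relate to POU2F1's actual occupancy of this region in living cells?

The first consideration is whether the enhancer could be recovered without POU2F1 being bound. Some chromatin always sticks to beads and antibodies, and PCR will detect it. However, the equal IgG aliquot measures this background, and stopping within the exponential range preserves the difference between the two. To mislead, the specific antibody would need to be several times stickier than IgG or to recognise another protein at this locus. That is possible, particularly with related POU factors, but nothing here makes it likely for a validated antibody. An unbound genomic region would check general stickiness, and POU2F1 depletion would confirm identity.

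The second consideration is what recovery represents. Only some bound molecules become crosslinked, only some complexes are captured, and material is lost in washing. Shearing within the amplicon also destroys templates, although this affects input and immunoprecipitate similarly and largely cancels. Fragments of about 300 bp locate the association to within a few hundred bases, which suits a question about the region without proving direct contact at the variant.

The signal should therefore be a valid, semi-quantitative indicator of association. If POU2F1 occupies the enhancer, its band should reproducibly exceed the IgG band, with greater occupancy giving greater recovery under the same conditions. After correction for the input fraction, recovery will typically be around a percent or less, well below the fraction of enhancer copies actually bound. Clear enrichment supports POU2F1 association with the G-containing region in U251 cells, without measuring absolute occupancy or allele preference.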